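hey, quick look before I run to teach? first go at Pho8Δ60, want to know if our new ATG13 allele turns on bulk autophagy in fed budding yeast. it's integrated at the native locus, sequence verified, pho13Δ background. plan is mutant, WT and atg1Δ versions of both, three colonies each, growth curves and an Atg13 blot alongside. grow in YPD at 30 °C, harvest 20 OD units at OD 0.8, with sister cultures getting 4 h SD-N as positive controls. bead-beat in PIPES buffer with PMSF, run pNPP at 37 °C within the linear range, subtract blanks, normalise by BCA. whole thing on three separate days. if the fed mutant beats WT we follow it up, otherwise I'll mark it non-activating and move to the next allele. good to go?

Pho8Δ60 reports how much cytosolic enzyme has accumulated and been activated in the vacuole, so I want to think about how that store builds up. The usual application is starved cells, which largely stop dividing and retain what they deliver. Your fed cells double roughly every 90 minutes, continually diluting the activated enzyme.

At that growth rate, the steady signal represents roughly two hours of delivery, however long the allele has been active. A mutant matching the starvation rate would therefore give about half the increase seen after four hours in SD-N, which should be obvious. However, fed cells have less Atg8 and tend to make smaller autophagosomes, so real activation could be much weaker. A tenth of the starvation rate would give roughly a twentieth of the control increase, which could disappear into background variation. The SD-N cultures would still look excellent, without showing that you could detect such a change.

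Could fed vacuoles fail to activate the reporter? I doubt it, since they mature ordinary Pho8 during growth. PMSF is added at lysis, after the relevant processing has happened. The pho13 deletion removes the main competing pNPP activity, and the atg1 deletions reveal what remains independently of autophagy. The constitutive Cvt pathway carries little bulk cytosol, so it is unlikely to produce a convincing false positive. Your growth curves and blot also cover slower division and unstable Atg13.

I would run the experiment as designed and change only the rule for negatives. An Atg1-dependent increase over WT deserves follow-up, but record a flat result as “no increase detected during growth” and keep the allele unresolved for weak activation, with an upper limit taken from your fed samples' scatter. I am fairly confident you will catch a strong activator, but calling every flat result non-activating risks discarding a modest, real one.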